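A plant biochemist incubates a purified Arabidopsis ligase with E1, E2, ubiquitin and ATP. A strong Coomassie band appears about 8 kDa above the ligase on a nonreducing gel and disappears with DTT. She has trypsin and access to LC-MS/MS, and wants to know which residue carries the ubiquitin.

DTT sensitivity suggests a cysteine thioester, on which trypsin leaves diglycine. Detectable peptide equals starting conjugate multiplied by the fraction surviving each step. Identification needs little, so abundant thioesters and serine esters can remain identifiable after boiling, electrophoresis and digestion.

Therefore omit thiols and iodoacetamide, digest normally, and search +114.0429 Da on cysteine, serine and threonine alongside lysine. Recovery is unmeasured, so process a charged E2 and its active-site serine mutant too.

Scarce material tolerates less loss from heat and alkali. Denature it in SDS at room temperature, and consider short digestion at pH 5 if sites are missing.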